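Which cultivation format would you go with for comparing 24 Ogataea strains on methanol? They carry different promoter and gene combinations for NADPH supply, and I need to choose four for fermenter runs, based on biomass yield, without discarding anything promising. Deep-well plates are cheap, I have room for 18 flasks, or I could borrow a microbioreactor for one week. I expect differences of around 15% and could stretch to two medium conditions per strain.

I'd borrow the microbioreactor, assuming it has 48 wells. Run all 24 strains in duplicate in one medium, then retest the best seven plus the parent in triplicate in both media. If the parent is additional to the 24, give it two wells from your least likely candidates. Replication matters more initially than a second medium when differences are only 15%.

Have methanol-adapted precultures ready so that two runs of about three days fit. Start at OD 0.1 to 0.2 in buffered mineral medium with 0.5% methanol, at 37 °C for O. polymorpha. In flower-shaped wells, use about 0.8 mL at 1,200 rpm, with randomised positions and a low-evaporation, gas-permeable seal.

Rank on biomass at methanol exhaustion, signalled by the dissolved oxygen rebound. Scattered light depends on cell morphology, so check endpoint OD and residual methanol too. Keep anything within about 10% of fourth place in contention, dropping the second medium if you need room.

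Extra NADPH can raise reactive oxygen species enough to hide its benefit, though it often lowers them, so check this on methanol. Before discarding strains showing no gain, compare them with the parent in deep wells, with 10 mg/L butylated hydroxytoluene or solvent alone. Keep any that reproducibly win only with this antioxidant, and confirm with an oxidation-sensitive dye.

Then use your 18 flasks for dry weight yields on the best five in triplicate, the parent in duplicate and one sterile evaporation control. Methanol loss makes slow growers look less efficient.

If the loan falls through, use 24-well deep-well plates in three independent runs and eliminate only the bottom half, after the antioxidant check. That also makes a good prescreen if you expect the medium to change the ranking.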